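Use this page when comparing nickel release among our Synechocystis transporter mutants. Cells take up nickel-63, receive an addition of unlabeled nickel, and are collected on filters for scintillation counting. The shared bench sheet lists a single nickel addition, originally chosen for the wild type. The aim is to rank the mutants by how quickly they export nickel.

A quick ranking could mistake nickel overload for weak export, because a chase that suits the wild type may flood a mutant.

1. Measure every strain's half-inhibitory concentration for growth, since losing exporters can lower it enormously.
2. Chase at several doses around a tenth of that value, well above the tracer, because stronger chases can slow label loss.
3. Measure cellular nickel by ICP-MS before and afterward, since counts miss unlabeled metal.
4. Lower the dose if release slows while nickel soars. This behavior is known from limited zinc work, so verify it here.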